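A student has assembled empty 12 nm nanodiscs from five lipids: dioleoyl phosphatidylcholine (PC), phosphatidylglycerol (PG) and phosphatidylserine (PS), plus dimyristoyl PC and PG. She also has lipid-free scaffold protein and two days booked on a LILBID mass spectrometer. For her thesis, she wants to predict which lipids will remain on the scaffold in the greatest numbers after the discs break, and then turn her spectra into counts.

Most people would begin by ranking headgroups, placing PG and PS above PC because ionic contacts and hydrogen bonds grow stronger once water leaves. That ranking fails, and following an ion from disc to detector suggests why.

The scaffold begins as a belt around the bilayer's rim, where it mainly touches tails. When the laser bursts the droplet and disrupts the disc, each scaffold leaves with some lipid. Stronger headgroup bonds need not matter if few are made. This explanation is untested, but the practical rule is to look at chains first. She should expect her three dioleoyl samples to tie, dimyristoyl PC to remain almost as high, and dimyristoyl PG to give a little over half as much. A smaller scaffold should lower the dimyristoyl counts by a few more.

Now consider the signal. A scaffold of mass S carrying n lipids of mass L appears at S + nL. Since n varies, the ions form a ladder with spacing L. Averaging gives:

Mean n = (centroid mass − S) / L.

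Variation in n also widens the envelope. Subtracting the bare protein's width and expressing the remainder in lipid units gives a working count:

N = (W − W₀) / L.

Here W and W₀ are the full widths at half maximum of loaded and bare monomers on a mass scale. N measures spread and need not equal the mean. The expectations above refer to N.

The procedure follows from what these equations assume. Starting discs must be comparable, so she should verify homogeneity by size exclusion and distrust samples showing scaffold trimers or tetramers. Disruption must also be comparable, so she should use negative-ion mode and 50 mM ammonium acetate near pH 7, raise the laser energy until monomers show resolved adducts, and leave it there. Finally, she should check N against the visible ladder. Uncertainties are poorly established, so a difference of one or two lipids is a tie unless her replicates show otherwise.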